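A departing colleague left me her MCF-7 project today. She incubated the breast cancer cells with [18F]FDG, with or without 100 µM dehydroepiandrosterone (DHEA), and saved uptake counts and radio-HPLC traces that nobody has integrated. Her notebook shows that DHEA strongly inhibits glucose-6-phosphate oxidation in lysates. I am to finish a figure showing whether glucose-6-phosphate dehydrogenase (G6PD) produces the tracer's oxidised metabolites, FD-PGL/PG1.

These traces arise when cells import FDG, phosphorylate it and oxidise some to a lactone, which hydrolyses to an acid. Peak size reflects supply and removal as well as oxidation, and inhibition may differ between substrates. Her lysate result therefore cannot tell me whether the peak will grow or shrink. DHEA and G6PDi-1 can increase it, together with uptake, whereas G6PD knockdown removes much of it and hexose-6-phosphate dehydrogenase (H6PD) knockdown leaves it nearly intact. The figure needs more work.

1. I will assay lysates on glucose-6-phosphate and FDG-6-phosphate separately, with and without inhibitor, starting at 30 mM substrate and 0.6 mM NADP+ and following absorbance at 340 nm. A flat FDG-6-phosphate trace will not exclude oxidation in cells.
2. I will compare DHEA and G6PDi-1 with vehicle, adding them an hour before tracer and labelling for another hour in 1 g/L glucose.
3. Most importantly, I will label separate G6PD and H6PD knockdowns beside control cells. Blots for both proteins will set the timing, probably near 72 hours. Matching drug results cannot excuse me from this, because both could point away from the genetic answer.
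4. I will extract in cold 3:1 methanol and buffered saline, then run strong anion-exchange radio-HPLC with a phosphate gradient. Enzymatically prepared standards will identify the peaks, and I will pool lactone and acid.
5. Keeping peaks at least five times background, I will calculate fraction = peak area / summed peak areas, and estimated amount = fraction × uptake per cell.
6. I will credit G6PD only if its knockdown lowers the peak. If FDG-1-phosphate climbs alongside FD-PGL/PG1, I will suspect broader metabolic changes. A bigger peak proves neither drug failure nor faster native glucose flux.

This pattern rests on few replicates, and results elsewhere are mixed, with H6PD possibly mattering more in other cells or media. I must establish each drug's direction in MCF-7 myself.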